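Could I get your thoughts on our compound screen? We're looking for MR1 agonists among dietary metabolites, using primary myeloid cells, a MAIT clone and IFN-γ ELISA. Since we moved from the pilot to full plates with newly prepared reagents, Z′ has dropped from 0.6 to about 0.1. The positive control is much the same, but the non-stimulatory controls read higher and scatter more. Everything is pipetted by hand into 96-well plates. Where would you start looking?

I'd start with the newly prepared reagents, particularly endotoxin or microbial contamination in anything that reaches the negative wells. Primary myeloid cells respond to traces by making IL-12 and IL-18, which drive MAIT IFN-γ without added ligand, and bacterial growth can supply real MR1 agonists too. A near-maximal positive control would barely change.

Next is carryover of the positive control, especially if it's 5-OP-RU, which is active at tiny concentrations. After that come the effects of scaling up, such as edge evaporation, cells settling in the reservoir, and uneven ELISA washing or timing. Also check whether needing more cells meant using the clone sooner after restimulation, or changing myeloid donor.

First, plot your existing negatives by position. High wells beside positives suggest carryover, a rim suggests evaporation, and a gradient suggests pipetting order. Rerun some saved supernatants alongside ELISA blanks, too. If the scatter disappears or the blanks are high, fix the ELISA washing and buffers.

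Then run controls only, comparing pilot and new reagents on the same cells and swapping medium, serum, vehicle and control stocks one at a time. Use unopened stocks if the pilot ones are gone. Include each cell type alone, plus anti-MR1 and isotype. Background that anti-MR1 blocks suggests stray ligand, while background that needs myeloid cells but resists blocking suggests innate activation. If the clone is high alone, rest it longer. Test suspect reagents for endotoxin and replace the culprit.

For the next screen, use single-use aliquots, match DMSO across wells (ideally 0.1% or less), remix cells often, fill the perimeter with PBS and add positives last with fresh tips. Spread at least eight of each control across the plate, and resume once two full plates give Z′ around 0.5 or better.

If primary cells remain too noisy, screen on MR1-overexpressing C1R or THP-1 cells and confirm on primaries. Either way, check hits with MR1 blockade, since dietary compounds can carry endotoxin themselves.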